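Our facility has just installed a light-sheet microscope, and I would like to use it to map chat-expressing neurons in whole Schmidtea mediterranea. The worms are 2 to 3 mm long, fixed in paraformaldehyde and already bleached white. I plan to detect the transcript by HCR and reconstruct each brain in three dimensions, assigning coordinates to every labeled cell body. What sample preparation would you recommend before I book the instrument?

Most people would digest with proteinase K and then immerse the worms in a clearing medium. Digestion helps deep labeling but leaves cells little brighter, and one such medium, Scale S4, abolishes HCR fluorescence. Light-sheet optics cannot recover missing label.

Give your bleached worms 30 minutes in DEEP-Clear S1 at 37°C instead. This raises both brightness and evenness at depth, with no need for protease. Rinse in 5× SSC with 0.1% Triton X-100, prehybridize for half an hour, and apply 10 nM probes for two hours, keeping both incubations at 37°C.

Next, do four half-hour washes in HCR wash buffer at room temperature, which roughly triples the signal relative to warm washes. Amplify overnight at room temperature with each hairpin at 60 nM, then wash, post-fix and quench. Use 80% glycerol if your chamber and objectives accept it.

Support for this preparation covers few transcripts, so examine individual central slices and hand-count one deep region. Because stringency is lower, include no-probe worms and confirm that tissue lacking chat stays dark.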